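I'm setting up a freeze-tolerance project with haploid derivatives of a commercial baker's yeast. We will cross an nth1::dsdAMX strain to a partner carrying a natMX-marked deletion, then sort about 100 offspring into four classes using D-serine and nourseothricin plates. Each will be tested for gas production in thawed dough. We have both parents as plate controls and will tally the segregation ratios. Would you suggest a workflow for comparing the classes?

The detail that stands out is that your NTH1 assignments depend entirely on D-serine growth. In laboratory yeast progeny, dsdAMX can be miscalled in a tenth or more of strains, more often than antibiotic markers. The evidence is confined to one cross at another locus, so your baking strain needs its own check. Wrong calls would blend the dough classes, and your controls could miss them, since opposite errors can preserve a 1:1 ratio and the parents cover only two genotypes.

Score nourseothricin resistance normally. Then take 20 D-serine-positive and 20 D-serine-negative offspring, covering both drug classes, from the stocks destined for the dough. Test these and both parents by PCR for the cassette and for native NTH1.

If any disagreement is confirmed, type all the offspring and review the medium. If none appears, the error rate is under roughly 7.5% at 95% confidence, and you can accept that or sample further for a tighter bound. Then compare gas production across the four classes, using molecular calls wherever you have them and omitting unresolved strains.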